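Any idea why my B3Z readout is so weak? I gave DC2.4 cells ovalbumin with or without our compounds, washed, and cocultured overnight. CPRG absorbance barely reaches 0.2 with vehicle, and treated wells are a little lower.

Most likely too little ovalbumin is being cross-presented. DC2.4 cells handle the soluble protein inefficiently, and B3Z is much less sensitive than primary OT-I cells. I wouldn't interpret the compound effect until the vehicle signal improves.

The quickest check is a SIINFEKL titration, from 1 pM to 100 nM, on untreated DC2.4 cells, alongside no-antigen wells.

1. If peptide gives a strong signal, improve antigen delivery. Try 0.5 to 5 mg/mL ovalbumin for six hours or overnight, with 50,000 DCs and 100,000 B3Z cells per well. Bead-bound ovalbumin or immune complexes are good fallbacks.
2. If peptide is also weak, suspect the B3Z cells, which lose responsiveness with prolonged passage or overgrowth. Thaw an early vial and keep it below about a million per mL.
3. If fresh cells fail too, check the development step. Use fresh CPRG at about 0.15 mM in PBS with 0.125% NP-40 and 9 mM magnesium chloride. Incubate at 37°C and read at 570 to 595 nm after one hour, four hours and overnight.

Look at the wells after washing, because losing DC2.4 cells could explain both the low signal and the small treatment effect. When you retest the compounds, match DMSO and include a subsaturating peptide control at each dose to separate processing effects from toxicity or carryover.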